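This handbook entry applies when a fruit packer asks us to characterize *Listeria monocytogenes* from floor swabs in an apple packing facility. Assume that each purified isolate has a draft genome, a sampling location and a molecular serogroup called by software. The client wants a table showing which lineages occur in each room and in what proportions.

The customary conversion reads IIb and IVb as lineage I and IIa and IIc as lineage II, but it misfiles lineage III strains that type as IIb. Most IIb clones in apple facilities are indeed lineage I, so the exceptions are easily overlooked.

1. **Enter lineage as unconfirmed at first.** The IIb marker, ORF2819, also occurs outside lineage I.
2. **Keep the marker pattern in its own column.** It records gene content and should not be reported as an antigenic serotype.
3. **Skip repeat serogrouping.** A second run will detect the same real marker and reveal nothing about the error.
4. **Run core-genome multilocus sequence typing.** Alleles across the shared genome reflect ancestry far better than a few markers do.
5. **Build a neighbor-joining tree from pairwise allele differences, including references for all four lineages.** The references identify the branches. Lineage III needs to be represented because it can reach roughly two fifths of a facility's isolates.
6. **Calculate each room's proportions from the tree.** This corrects the misfiled counts. When a IIb isolate sits on the lineage III branch, report it to the packer as lineage III.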